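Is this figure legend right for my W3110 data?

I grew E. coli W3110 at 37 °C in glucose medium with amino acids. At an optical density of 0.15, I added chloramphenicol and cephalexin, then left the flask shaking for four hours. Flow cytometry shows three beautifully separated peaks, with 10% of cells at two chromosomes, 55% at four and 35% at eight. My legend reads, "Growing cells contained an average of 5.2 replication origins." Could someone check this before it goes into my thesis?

Best answer: That legend may overstate the origin number by something like a quarter, although your arithmetic is correct. Chloramphenicol shuts down translation rapidly, but initiation carries on longer than it does in rifampicin. Some of your eight-chromosome cells may have had four origins when you treated them. Their extra rounds ran to completion, which is why the separation looks so good. Incubating longer will not help.

For now, write, "Cells contained 5.2 chromosomes on average after chloramphenicol runout, an upper bound on origins at drug addition that may be roughly a quarter too high." This assumes division was blocked and replication finished.

For the thesis, grow a fresh exponential culture and divide it. Give one half rifampicin at 300 µg/ml and the other chloramphenicol at 200 µg/ml, adding cephalexin at 36 µg/ml to each simultaneously. After about four hours, confirm that the peaks are discrete and stable, calculate both weighted means, and report the rifampicin value.

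Not every lab sees the same drug effect, so use the ratio of those means to check it in your hands. Do not simply divide 5.2 by 1.25, because the excess is not a universal constant.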